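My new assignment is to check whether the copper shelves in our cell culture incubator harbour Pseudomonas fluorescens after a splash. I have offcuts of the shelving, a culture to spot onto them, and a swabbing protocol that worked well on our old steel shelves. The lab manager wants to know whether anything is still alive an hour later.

A blank swab won't settle this. Swabs roughly match contact plates on steel, but on copper they can yield 100–1,000 times fewer colonies. The likely reason is that injured cells survive being pressed onto gel yet die when rubbed off and eluted.

I'll press hydrated film onto some offcuts and swab equal areas of others, plating all the liquid, with steel treated identically. Comparing film-to-swab ratios between the metals will show whether the gap holds for this species, which I can't assume. For finding survivors, I'll rely on the films.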